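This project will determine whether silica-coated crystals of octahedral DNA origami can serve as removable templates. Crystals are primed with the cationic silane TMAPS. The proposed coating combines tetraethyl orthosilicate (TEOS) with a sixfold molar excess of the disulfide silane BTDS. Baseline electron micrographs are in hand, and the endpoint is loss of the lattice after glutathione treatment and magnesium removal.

Replace TEOS completely in the primary arm. Even as the minor ingredient, it can leave a permanent network, probably by reacting first. Offset slower growth with about 1.9 µL of undiluted BTDS per 40 µL of primed crystals (30 nM monomers), warming from 4°C to room temperature over eight hours and shaking overnight.

Image lattices after three hours with or without fresh 10 mM glutathione, washing, and at least three hours in magnesium-free Tris-acetate-EDTA. Success requires that only reduced crystals disassemble. Because evidence is sparse and inconsistent across laboratories, test the blend alongside.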